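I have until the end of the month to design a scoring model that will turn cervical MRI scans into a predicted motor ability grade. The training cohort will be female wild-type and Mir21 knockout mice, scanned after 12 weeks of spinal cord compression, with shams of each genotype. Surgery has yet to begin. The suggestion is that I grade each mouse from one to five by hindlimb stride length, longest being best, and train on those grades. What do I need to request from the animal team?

The grades matter more than my choice of model, because it will learn whatever they encode. In female mice after 12 weeks of cervical compression, Mir21 knockouts take shorter strides than wild types, but swim faster and stay longer on a rotating rod. Stride grades would mark them down despite a performance advantage of more than half. Cross-validation would not warn me, since the held-out grades would carry the same error.

My main request is therefore performance data. Every mouse should be filmed swimming at 25–30°C, with speed taken from continuous swims without wall contact. For the rod, I want 30 minutes of low-speed training daily for five days, then the mean of three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds. Shams reach that cap, so swimming must serve for comparing them. I will leave the rod until the endpoint in case training acts as rehabilitation, and accept having no earlier scores.

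Next I need sensitivity, because the knockouts have heightened sensory responses. After an hour of acclimatization, the team should touch each paw ten times with a 0.4 g von Frey filament and count withdrawals. Mice with more than two before surgery drop out of that analysis. Three averaged tail flick latencies will cover heat.

Then I will compare strides at matched walking speed. Should gait and swimming agree in our cohort, gait can stay. Should they conflict with the same stride gap in shams, I will reference each genotype to its own shams.

For a conflict confined to injured mice, I would first try gait and filament tests with a non-sedating analgesic and with vehicle. A gap closing only under analgesic would support guarding against pain, which for now is a guess. A gap surviving reduced sensitivity would point away from the paws, though not from neck pain. No change in either would settle nothing.

I will request the swim, rod and sensory sessions today, and train separate predictors for performance and stride length.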